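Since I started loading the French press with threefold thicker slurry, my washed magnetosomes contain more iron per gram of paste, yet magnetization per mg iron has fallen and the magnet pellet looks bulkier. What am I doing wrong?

Most likely the thicker slurry is lysing incompletely, and you are collecting intact cells and debris with the magnetosomes. Unbroken cells still go to the magnet, adding bulk and nonmagnetite iron that would otherwise wash away. That may be over half their iron, so poorer lysis can raise apparent yield while lowering magnetization per mg iron.

1. Check for incomplete lysis first by comparing the pellet with a good preparation under phase contrast. If you see spirilla, return to your old dilution and use three cold passes at your usual pressure.
2. If there are few cells but the material is stringy, DNA is probably trapping debris. Add DNase I at 10 to 20 µg/mL with 2 to 5 mM magnesium chloride for 30 minutes, without EDTA.
3. If you see only amorphous debris, your washes are probably overloaded. Triple their volume, resuspend fully each time, and continue until the supernatant's absorbance at 260 and 280 nm levels off near baseline.

You can probably rescue this batch by diluting it, pressing again and rewashing. Expect the iron yield to fall as magnetization per mg iron recovers. Compare with an aliquot that you only rewash: extra iron loss as the cells disappear supports incomplete lysis. If debris remains, pellet the batch through a 60% sucrose cushion, but finish the lysis first, because whole cells can pellet through too.

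Next time, split one paste between the old and new dilutions, counting cells before and after pressing. If both lyse well but give low magnetization, look at the culture instead, particularly for precipitated medium iron.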